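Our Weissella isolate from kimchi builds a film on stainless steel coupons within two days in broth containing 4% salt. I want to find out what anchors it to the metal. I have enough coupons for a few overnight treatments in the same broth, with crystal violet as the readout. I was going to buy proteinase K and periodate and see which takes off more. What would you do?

Add a DNase I treatment first. DNA may hold even a two-day-old lactic acid bacterial film together, and DNase can reduce staining in salty spent broth. Your other reagents could both increase staining, perhaps by slackening the layer so that it absorbs more dye without detaching. Express each reading as a ratio to its complete-buffer control, after subtracting matching cell-free coupons, and test for rises as well as falls. Little evidence exists on how widely this occurs, so check darker coupons against attached cell counts on duplicates before inferring growth.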